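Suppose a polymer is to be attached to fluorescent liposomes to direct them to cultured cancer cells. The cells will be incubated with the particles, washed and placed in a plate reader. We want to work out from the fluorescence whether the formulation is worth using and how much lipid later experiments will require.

Start with what contributes to a reading. A treated well, F, contains light from the plate, the cells, particles stuck to plastic and particles associated with cells. The last term includes both surface binding and uptake.

Untreated cells, U, supply the plate and cell terms. A washed, particle-treated well without cells, P, estimates the plate and stuck-particle terms. Subtracting both removes the plate twice, so add back a plain blank, E. The cell-associated signal is F − U − P + E.

This signal equals the amount of associated lipid multiplied by its brightness. Measure each preparation's fluorescence per microgram of lipid, b, and calculate:

A = (F − U − P + E) / b.

A positive A does not demonstrate targeting, because uncoated liposomes also associate with cells. Isolating the coating's effect requires bare particles at the same dose and time, such as 1 µg/mL for 4 hours:

R = A(coated) / A(bare).

Crucially, a polymer has no single R. In at least one ovarian cancer line, 100-residue poly(L-glutamate) on anionic liposomes gives R near 0.1 when densely end-grafted and near 10 when adsorbed over poly(L-arginine). Grafting has no single R either, since lipid-anchored hyaluronan raises uptake in CD44-rich liver cancer cells. It follows that R must be measured for each polymer and attachment in the cells you will use.

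Now derive the budget. If R is 1 or more, no extra lipid is needed. If it is much lower, matching bare would take 1/R times the dose, provided signal is proportional to dose. That proportionality is an assumption, so test 3, 10 and 20 times the dose while monitoring viability. Only dense poly(L-glutamate) grafts warrant a provisional tenfold allowance beforehand.

Keep a weak graft if you need it and it passes both checks. Otherwise, choose bare or layered particles, starting with poly(L-arginine) followed by poly(L-glutamate) when that is your targeting polymer.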